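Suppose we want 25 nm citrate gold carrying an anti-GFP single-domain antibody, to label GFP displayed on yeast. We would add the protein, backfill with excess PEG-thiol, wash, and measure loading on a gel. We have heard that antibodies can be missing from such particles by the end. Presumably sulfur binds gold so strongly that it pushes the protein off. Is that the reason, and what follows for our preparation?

Unmodified cetuximab and VHH-122 can indeed end up undetectable on such gold, but displacement is only one possible explanation. Consider what produces the band.

Let I be the antibodies offered per particle, a the fraction that adsorbs, and s the fraction of those surviving backfill and washing. The gel measures N = I × a × s. A blank lane could mean that s is small because thiol displaces the protein, or that a is small because little ever stuck. The product cannot tell you which.

To separate them, vary only the finishing step. Divide an adsorbed batch, treat one portion with PEG-thiol and the other with Tween-20, wash, and probe GFP dots alongside antibody-free gold. Outcomes vary among laboratories, so do this with your own protein. Failure with thiol alone implicates the backfill, and extra antibody in that supernatant favors loss over masking. Failure of both suggests trouble at adsorption.

A sulfur-terminated PEG linker brings the retained fraction to roughly one half, probably through a gold-sulfur bond. To use it, incubate 5 kDa OPSS-PEG-SVA and the single-domain antibody at 20:1 in HEPES-buffered saline, pH 8.6, overnight. Offer bare gold 50 antibodies per particle for two hours, as more may aggregate it. Follow with a large excess of 5 kDa methoxy-PEG-thiol overnight. Keep all three incubations at 4 °C, then wash by centrifugation. With I = 50, plan for N near 25.

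To measure N, obtain particle concentration as A₄₅₀ divided by path length and by 1.1 × 10⁹ M⁻¹ cm⁻¹. Treat with DTT, heat with SDS at 95 °C for 15 minutes, and remove the gold. Read released protein by SDS-PAGE against plain and PEGylated standards, and divide its moles by those of the particles. A blank only places it below the faintest visible standard.

If both adsorbed portions bind GFP well, keep adsorption. If either fails, make the linked version, confirm its binding, and label the yeast with that.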